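Fluorine-18 labelling should attach a radioactive atom to a protected amino acid ester and leave its handedness alone. But base in the heated mixture can scramble that handedness. A neutral eluting salt helps little, probably because it flushes basic ions from the trapping cartridge.

Dye attachment can stray too. A maleimide intended for cysteine slowly reacts with amines, so overnight treatment can make a protein fluorescent even when its cysteine is blocked. Both methods reach groups that they were expected to spare.

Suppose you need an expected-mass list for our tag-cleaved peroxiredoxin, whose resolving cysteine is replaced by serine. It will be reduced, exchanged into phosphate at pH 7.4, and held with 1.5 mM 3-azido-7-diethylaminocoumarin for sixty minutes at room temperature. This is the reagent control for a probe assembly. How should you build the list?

A reagent lacking its intended partner is still in contact with other reactive groups, and these can divert it into unlisted products. Our azide resembles the maleimide without an available cysteine, while our catalytic thiol is the vulnerable bystander, like the ester's stereocentre. Listing only the parent would understate modification.

Under these conditions, the azide can modify the thiol without copper or alkyne. Its products must be looked up, since neither analogy predicts them.

1. Enter the reduced parent at 0 Da, without assuming that it dominates.
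2. Enter the sulfenamide at +230.27 Da, the azide mass less 28.01 Da for nitrogen.
3. Enter sulfur loss at −32.06 Da, and extend the deconvolution window to cover it.
4. Run vehicle-only and thiol-blocked controls, which should show neither new peak.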